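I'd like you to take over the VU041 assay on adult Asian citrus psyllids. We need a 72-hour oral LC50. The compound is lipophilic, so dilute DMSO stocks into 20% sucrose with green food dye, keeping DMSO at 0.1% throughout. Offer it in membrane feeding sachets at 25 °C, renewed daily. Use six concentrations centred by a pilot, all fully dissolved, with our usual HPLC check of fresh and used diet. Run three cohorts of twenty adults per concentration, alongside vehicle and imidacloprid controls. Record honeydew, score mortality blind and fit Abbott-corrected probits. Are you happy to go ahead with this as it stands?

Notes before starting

My first question with a lipophilic compound in 20% sucrose is whether the insects get the concentration on the label. At only 0.1% DMSO, VU041 could precipitate or partition into the membrane. However, all six concentrations are specified as dissolved, sachets are replaced daily, and HPLC of fresh and used diet will reveal any loss. The pilot also places the range around actual killing, so I have no reason to think the midpoint lies beyond solubility.

Next, treated psyllids might drink less than the vehicle group and die partly of hunger or thirst over three days. Honeydew will flag a large change, although VU041 inhibits inward rectifier potassium channels, so reduced output could reflect impaired excretion or salivation as well as distaste. That ambiguity would matter if I were claiming a mechanism or a lethal ingested dose. I am being asked for the dietary concentration that kills half the adults by 72 hours, and death through disrupted feeding legitimately counts towards that. Some contact with the membrane is inherent in the format too, but with the compound enclosed behind it, drinking should be the main route.

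Could the diet itself kill enough to blur the curve? Sucrose sachets ordinarily sustain adults for this long at 25 °C, and dye, solvent and handling are the same across groups. The vehicle control measures that background, Abbott's correction handles a modest amount of it, and imidacloprid shows whether the system delivers a known insecticide.

That leaves precision. Sixty adults at each of six concentrations gives 360 treated insects, with three cohorts to expose variation between runs. That would be thin for estimating the extreme tail, but it is reasonable for a midpoint bracketed by a pilot, and blind scoring protects the borderline calls on moribund animals.

I am happy with it and fairly confident it will give a usable LC50. I will run the protocol as written and report the probit estimate with its confidence interval and slope.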